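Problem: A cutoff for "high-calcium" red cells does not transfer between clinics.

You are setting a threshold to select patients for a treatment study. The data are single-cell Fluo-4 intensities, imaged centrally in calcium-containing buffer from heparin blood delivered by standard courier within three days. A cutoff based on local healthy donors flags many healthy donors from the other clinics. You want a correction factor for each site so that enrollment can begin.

**Likely cause:** Warm transport depletes red cells and makes them leak calcium, in EDTA as well as heparin. A site factor cannot reliably undo this, because delays vary and patient cells may deteriorate faster.

**Remedy:** Rebuild the threshold from new blood, drawn to the line in citrate-phosphate-dextrose-adenine (CPDA) and transported at 4°C, protected from freezing. Either measure stabilizes resting fluorescence for approximately three days. Binding plasma calcium makes little difference at baseline, whereas conserving ATP and membranes appears decisive.

Enclose a matching healthy sample with every delivery. Prepare cells with glucose and calcium, and use a constant equilibration time on the signal's plateau. Monitor hemolysis, which can remove bright cells and wrongly exclude a patient.

**Confirm before enrolling:** Supporting data are few and inconsistent across laboratories. Follow chilled, periodically agitated patient and control blood from collection through 24, 48 and 72 hours, expressing readings as ratios to each donor's fresh result. Allow only transit times whose drift is minor beside the patient-control gap. If none qualifies, screen locally.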